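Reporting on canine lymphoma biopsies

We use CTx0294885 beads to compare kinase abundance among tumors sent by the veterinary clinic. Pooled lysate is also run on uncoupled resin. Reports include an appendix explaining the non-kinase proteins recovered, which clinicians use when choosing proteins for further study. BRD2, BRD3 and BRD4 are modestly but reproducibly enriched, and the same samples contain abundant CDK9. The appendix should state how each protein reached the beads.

1. List all three BRD proteins as putative direct binders, probably held through their bromodomains, and state that indirect capture remains possible. Structurally varied kinase ligands recover this family together, including VI16743 and, more weakly, CTx0294885. Calling them passengers would undercount the ligand's targets.
2. Keep that label despite the CDK9 signal. A broad-spectrum resin binds CDK9 in its own right, and BRD2 and BRD3 do not have the tail motif through which BRD4 recruits it.
3. Do not overrule the label by inspecting the compound. Ligands without a familiar acetyl-lysine mimic can still fit the pocket.
4. Explain that the assignment rests on enrichment over uncoupled resin. Direct binding by this ligand still needs testing in your material.
5. Divide the pooled lysate among titrations of soluble ligand, a pan-BET inhibitor and a selective CDK9 inhibitor. Soluble ligand checks specificity only, as it releases whole complexes.
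6. Strengthen the call if the BET inhibitor removes a protein that stays bound when CDK9 is displaced. If the protein follows CDK9 off the beads, report likely indirect capture.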